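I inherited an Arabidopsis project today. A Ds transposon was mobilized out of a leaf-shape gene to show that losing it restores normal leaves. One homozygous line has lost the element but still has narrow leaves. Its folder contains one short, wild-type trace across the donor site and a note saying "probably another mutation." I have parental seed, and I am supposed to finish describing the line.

I cannot accept that note from one trace. Fly P-element excisions can look clean yet carry indels of a few bases 1–2 kb off. That evidence is limited and may not extend to Ds, so I will check directly.

I need overlapping PCRs through the whole gene and promoter, reaching at least 2 kb either way, from this line and its parent. Band sizes would miss such changes, so everything gets sequenced. Any difference from the parent that survives a repeat PCR stays a candidate, to be followed up by complementation.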